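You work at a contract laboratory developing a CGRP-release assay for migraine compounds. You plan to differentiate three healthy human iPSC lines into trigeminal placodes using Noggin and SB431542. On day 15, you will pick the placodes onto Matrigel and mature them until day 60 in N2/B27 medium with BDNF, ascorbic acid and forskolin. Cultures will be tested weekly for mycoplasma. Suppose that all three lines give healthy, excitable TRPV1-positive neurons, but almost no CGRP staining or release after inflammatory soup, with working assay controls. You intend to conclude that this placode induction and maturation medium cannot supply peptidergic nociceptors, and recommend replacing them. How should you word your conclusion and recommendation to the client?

We would have a convincing negative for these cultures. Three lines make a donor peculiarity unlikely, healthy excitable neurons argue against general culture failure, and working controls cover detection. An ineffective soup or peptide degradation could explain poor release, but neither explains absent staining. TRPV1 doesn't contradict the result, since a neuron can express it without being peptidergic.

The harder part is assigning blame, so let's follow the cells that might have made CGRP. Noggin and SB431542 give us a mixed ectodermal culture. On day 15 we pick what looks like placode and throw away everything else, including any dispersed precursors and neural crest cells. That matters because the trigeminal ganglion has both placodal and crest origins, with crest contributing substantially to its small nociceptors. We could be inducing useful cells and leaving them in the dish. All three lines pass through the same selection, so their agreement cannot exclude this.

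The picked cells then spend 45 days as outgrowths on Matrigel, with their density and neighbours set by that transfer. Those conditions could influence subtype independently of the medium. They also receive no added NGF, the main signal supporting CGRP expression in TrkA-positive neurons, and BDNF does not substitute for it. Continuous forskolin might encourage release into medium we discard, but it also promotes CGRP transcription, so depletion is a weaker explanation for nearly blank staining.

We have therefore tested one combination of induction, selection and maturation. That justifies rejecting it for the assay, but replacing the induction could discard a stage that works.

We should write: “As run, with picked placodes matured on Matrigel without NGF, this workflow gave almost no CGRP in three lines by day 60. This does not establish that the induction or medium cannot yield peptidergic nociceptors. We recommend retaining the induction, replating the whole dissociated day-15 culture, and adding NGF during maturation. We are confident in the negative result, but its cause and this remedy remain unproven.”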